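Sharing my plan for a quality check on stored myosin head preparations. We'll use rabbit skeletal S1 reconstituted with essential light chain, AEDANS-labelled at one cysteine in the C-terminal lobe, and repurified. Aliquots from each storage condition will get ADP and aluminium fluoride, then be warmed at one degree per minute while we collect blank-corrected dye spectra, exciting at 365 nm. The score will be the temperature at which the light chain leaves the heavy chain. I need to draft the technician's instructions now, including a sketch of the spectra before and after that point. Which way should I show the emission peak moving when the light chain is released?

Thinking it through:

The usual sketch would show a red shift. AEDANS emits at longer wavelengths in polar surroundings, and losing a binding partner is expected to expose it to water. But that assumes the heavy chain shields the dye to begin with. Does it? Nothing here says so. The labelled chain still reconstitutes, which fits a dye on an outward face with little shielding to lose.

Could the dye become more buried instead? The light chain is a calmodulin relative, and its C-terminal lobe grips the heavy chain helix through a hydrophobic surface. Release frees that surface. The lobe can then rearrange or stick to other protein, giving a nearby dye a less polar home. Heat adds another route. The motor domain unfolds and aggregates, and the labelled chain may contact that material. Both routes would move emission toward the blue.

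Which account suits this assay? Full unfolding of a free light chain could expose the dye. However, heated proteins often stay collapsed, and yours will sit among denaturing heavy chains. ADP and aluminium fluoride stabilize the motor domain, but they only postpone its unfolding. Could scatter fake a shift? The emission lies far from 365 nm, so I expect that to matter less unless the sample becomes very cloudy.

I therefore favour a blue shift, with moderate confidence in the direction and little in its size. Since aggregation could produce it without release, I would run one pilot on fresh material. Spin samples taken below and above the transition, and check on a gel whether the light chain stays soluble as the heavy chain pellets.

Draw the peak moving to shorter wavelengths, and label the sketch provisional until that pilot ties the shift to release.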